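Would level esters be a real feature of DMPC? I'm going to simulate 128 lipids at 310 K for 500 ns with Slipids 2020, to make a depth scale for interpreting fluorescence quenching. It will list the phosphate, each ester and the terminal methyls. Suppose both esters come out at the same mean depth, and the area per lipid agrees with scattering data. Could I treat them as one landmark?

Best answer: You would be vouching for an internal detail with a bulk measurement. A model reworked in one region can bend the adjacent linkages wrongly and still occupy the right amount of space.

Your esters are such linkages, so merging them might discard a real offset and bias any depths assigned from them.

In POPC, the 2020 release improves headgroup and glycerol order but loses that offset, probably through distorted backbone conformations. The sn-1 order error is about four times larger and its C2 and C3 hydrogens split, although the area is unaffected. DMPC shares the backbone, which is grounds for suspicion but no proof.

Run the original release alongside yours, with matching settings and 1.4 nm cutoffs. Compare each chain with DMPC NMR data at your temperature, watching for upper sn-1 hydrogen pairs that differ by more than 0.02. Then test whether the sn-1 ester is deeper beyond block-averaged uncertainty, as backbone geometry suggests. If the original gives both the offset and better upper-chain order, build your scale from it and keep two landmarks.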